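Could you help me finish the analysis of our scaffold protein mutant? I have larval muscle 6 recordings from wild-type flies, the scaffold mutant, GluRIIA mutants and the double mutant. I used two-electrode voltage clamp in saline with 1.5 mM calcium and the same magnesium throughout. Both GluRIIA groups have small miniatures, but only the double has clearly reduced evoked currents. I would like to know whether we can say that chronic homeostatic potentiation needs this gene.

Your existing recordings can settle that. I hesitate over such claims when they rest on 0.3–0.5 mM calcium, because some genotypes that fail there compensate at physiological levels. Your bath was already at 1.5 mM, so the standard four-genotype comparison is the right plan.

1. Obtain each muscle's quantal content by dividing its average evoked current by its average miniature current.

2. Compare GluRIIA with wild type to confirm that compensation worked. Miniatures of half the normal size call for roughly double the quantal content.

3. Compare the double mutant with the scaffold mutant alone. Using this reference keeps any baseline release defect from being mistaken for failed potentiation.

4. Test the interaction between the two mutations, and report both changes in quantal content with confidence intervals.

If the increase is present in GluRIIA and absent in the double, write that the gene is required for chronic homeostatic potentiation at 1.5 mM calcium. Avoid specifying induction or expression, since a failure of either would produce this pattern.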